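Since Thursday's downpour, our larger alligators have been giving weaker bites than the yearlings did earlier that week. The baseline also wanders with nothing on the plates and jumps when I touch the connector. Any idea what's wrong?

Moisture has most likely got into the connector or cable. That would explain both the wandering baseline and the jumps, and if your transducer is piezoelectric, damp lets charge leak away so that bites read low.

Power down, unplug everything and look for water, corrosion or tooth damage. Clean the contacts with electronics-grade isopropyl alcohol, then dry the parts overnight at about 40°C or sealed with fresh desiccant. The quickest diagnostic is to swap in a dry cable. If the baseline settles, you have found it. Jumps that persist after drying suggest a loose pin or broken conductor, while drift with a good cable points to the sensor or amplifier. Swap those in turn if you can, as water inside the sensor usually means a repair.

Before catching another animal, check that the zero holds and calibrate with known loads, reaching as near to adult bite forces as you safely can. Treat everything since Thursday as suspect and remeasure those animals, because an erratic leak can't be corrected with a single factor. If the rig passes but the adults still bite weakly, check their body temperatures, although chilling alone is unlikely to put them below yearlings.

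Once the connector is fully dry, wrap it in self-amalgamating tape and leave a drip loop in the cable.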